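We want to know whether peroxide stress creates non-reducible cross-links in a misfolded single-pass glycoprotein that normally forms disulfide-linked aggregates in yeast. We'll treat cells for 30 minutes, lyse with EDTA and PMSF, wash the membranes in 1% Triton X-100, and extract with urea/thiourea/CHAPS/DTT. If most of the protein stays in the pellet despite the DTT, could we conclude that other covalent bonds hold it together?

You would be reading insolubility as a record of events in the cell, after altering the protein's surroundings in the tube. Taking the lipid from membrane-embedded aggregates can itself make them larger, probably as their greasy anchors cling together, which would require no new covalent bond.

Your Triton wash can do this to yeast membranes, leaving aggregates that the reducing urea mixture no longer dissolves. You could get that pellet with no peroxide at all, and credit oxidation with the detergent's work.

Prepare stressed and unstressed membranes without any detergent wash. Extract them directly for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, then spin for 45 minutes at 16,000 × g. Blot equal proportions of both fractions. The unstressed protein should dissolve almost completely, so pursue cross-links if stress leaves resistant material in these Triton-free samples.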